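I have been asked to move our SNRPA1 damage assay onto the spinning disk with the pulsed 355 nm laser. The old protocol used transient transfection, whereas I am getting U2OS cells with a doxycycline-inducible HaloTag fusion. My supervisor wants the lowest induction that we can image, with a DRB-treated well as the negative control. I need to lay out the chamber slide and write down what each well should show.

What did transfection supply that minimal induction won't? It probably supplied spare protein. At low levels most SNRPA1 should be busy in splicing, whichever laser I use. So I expect the untreated well to be almost flat. DRB stops transcription and can release the protein, which means our supposed negative control may be the well with the stripe.

I'll use HaloTag alone as the negative control. Three weakly induced wells will get vehicle, 50 μM DRB or 100 nM spliceostatin A for an hour. A whole day could deplete repair proteins such as RAD51. Another well gets enough doxycycline for about triple the brightness, which I'll record per nucleus before firing, with dye labeling held constant.

Imaging starts straight after damage. My readout is the track's fold change divided by the nucleus's fold change, both corrected for background, with undamaged areas showing how far above one counts.

I predict stripes with either drug and with stronger induction. The evidence for the mechanism is indirect, so I'll also bleach undamaged nuclei and look for quicker recovery after treatment. Quicker recovery with weaker recruitment at equal damage would point me toward binding sites that need transcription.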